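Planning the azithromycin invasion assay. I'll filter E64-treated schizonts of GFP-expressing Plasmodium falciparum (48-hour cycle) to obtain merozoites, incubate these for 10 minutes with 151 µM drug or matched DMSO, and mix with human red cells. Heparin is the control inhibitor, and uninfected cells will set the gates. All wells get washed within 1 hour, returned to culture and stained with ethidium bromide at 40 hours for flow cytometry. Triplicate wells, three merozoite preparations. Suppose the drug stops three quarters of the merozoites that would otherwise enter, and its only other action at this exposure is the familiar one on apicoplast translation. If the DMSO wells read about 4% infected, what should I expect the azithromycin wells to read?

I'll first check whether anything saturates. At 4% infected, red cells are in large excess, and random double invasions would affect only roughly 2% of infected cells. Infected counts should therefore track successful entries almost proportionally. Merozoites lose competence within minutes, but both arms wait equally long, and invasion is essentially over by the wash.

My main concern is whether the 40-hour count also includes killing or stunting after entry. Azithromycin accumulates in cells, so washing may leave some behind, and even a rough thousandfold dilution leaves 150 nM, which could affect the apicoplast. But inhibiting apicoplast translation causes delayed death: the parasites complete their first cycle, and their progeny fail in the next. To lower this count, that damage would have to appear about a cycle early. With other actions excluded, the successful invaders should be mature and brightly stained at 40 hours. They also won't have ruptured and reinvaded before about 48 hours, so I needn't allow for multiplication.

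I would expect about 1% infected in the azithromycin wells, a quarter of the DMSO value. Any background seen with heparin would raise that slightly, but the corrected result should be about 75% inhibition of invasion.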